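A short tethered strand holds the RNA library in Capture-SELEX, a method for finding RNA switches. Molecules whose folds conceal the matching sequence attach badly and wash away, so even an outstanding switch can remain rare throughout selection.

In probe-based single-cell assays, one of a gene's several probes may supply nearly all its counts, possibly through differences in binding or access. Genes with fewer effective probes look less expressed. Both methods confuse success at being recognised with what we hoped to measure.

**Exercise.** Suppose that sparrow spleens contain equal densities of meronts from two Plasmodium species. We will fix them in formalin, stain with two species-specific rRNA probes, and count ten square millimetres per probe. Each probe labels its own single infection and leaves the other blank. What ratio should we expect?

**Solution.** Two targets must be recognised separately, and unequal recognition distorts proportions. A poorly labelled species corresponds to the washed-away RNA or the under-read gene, making its companion look dominant. We therefore cannot count on 1:1, or predict the direction of any departure.

Probes with these credentials can still miss meronts in mixed infections, inconsistently among specimens. Obstruction by rRNA folding is only a suggestion. Stain an intervening section from every spleen with a genus-wide probe, and compare its density, G, with the summed species densities, A + B. If the sum falls short beyond sampling variation, report 1 − (A + B)/G as unassigned, and give the first species' share as a range from A/G to 1 − B/G.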